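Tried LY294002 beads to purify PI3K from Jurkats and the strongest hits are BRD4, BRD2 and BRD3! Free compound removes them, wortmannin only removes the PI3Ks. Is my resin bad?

Your resin is very likely fine. LY294002 binds the bromodomains of the BET proteins BRD2, BRD3 and BRD4, where it occupies the acetyl-lysine pocket, and its affinity for them is only a few times weaker than for PI3K. Your controls fit that well. Free LY294002 competes both families, while the structurally unrelated wortmannin removes only the PI3Ks, which also shows that the beads capture active PI3K and that the BET proteins aren't riding along on it. Their strong signal reflects abundance and extraction as well as affinity.

To confirm it, preincubate lysate with 1 to 10 µM JQ1 for 30 to 45 minutes at 4 °C before adding the beads. The BET proteins should disappear while the PI3Ks stay. Run DMSO and blocked, ligand-free beads alongside, plus the inactive JQ1 enantiomer if you have it. Blotting for BRD4 and p85 is enough for a first look.

That also gives you the simplest fix for the purification. Keep about 10 µM JQ1 in the lysate and early washes, and start from a cytosolic extract made by hypotonic lysis with the nuclei spun out, since the BET proteins are mostly nuclear. Check the pellet for p85 in case you're losing a membrane-bound pool. Elute with free LY294002 if you want active enzyme, then dialyse or desalt it away, and avoid wortmannin in the preparation because it binds covalently. Expect some other targets, such as CK2, mTOR and DNA-PK, to remain.

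If you need cleaner class IA PI3K, an anti-p85 immunoprecipitation or a phosphotyrosine peptide resin is a better route. For substantial amounts of a single isoform, use recombinant p110 coexpressed with p85.

Bear this in mind for any cell experiments too, because the usual 10 to 50 µM LY294002 can inhibit BET proteins. Check such phenotypes with a more selective PI3K inhibitor like pictilisib, and with LY303511, an analogue that retains BET binding but has little activity against PI3K.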